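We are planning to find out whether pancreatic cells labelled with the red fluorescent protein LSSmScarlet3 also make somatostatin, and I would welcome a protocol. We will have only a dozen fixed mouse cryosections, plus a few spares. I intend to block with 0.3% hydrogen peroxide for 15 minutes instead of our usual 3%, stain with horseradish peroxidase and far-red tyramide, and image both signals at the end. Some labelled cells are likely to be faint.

Spend two spares on the peroxide step before touching your dozen. Lowering the concentration is no assurance, because 15 minutes at 0.3% already leaves purified LSSmScarlet3 in buffered saline without fluorescence. Whether fixation protects it is an open question, and even partial loss could hide your faint cells.

Photograph both spares. Put one in the block and the other in buffered saline for 15 minutes, wash, and photograph the same cells without changing any settings. Subtract background, divide each final intensity by its starting value, and count the cells in each image.

If the two sections perform alike, take a spare through the whole protocol to confirm, including the tyramide buffer, which has some peroxide of its own. Then stain the rest.

If the blocked section loses more, start by trying a far-red dye-labelled secondary antibody for somatostatin with no peroxide at all. You give up amplification, which an abundant hormone often does not need. If you find that you need both amplification and the block, image LSSmScarlet3 first, stain afterwards, and align the images to score each cell.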